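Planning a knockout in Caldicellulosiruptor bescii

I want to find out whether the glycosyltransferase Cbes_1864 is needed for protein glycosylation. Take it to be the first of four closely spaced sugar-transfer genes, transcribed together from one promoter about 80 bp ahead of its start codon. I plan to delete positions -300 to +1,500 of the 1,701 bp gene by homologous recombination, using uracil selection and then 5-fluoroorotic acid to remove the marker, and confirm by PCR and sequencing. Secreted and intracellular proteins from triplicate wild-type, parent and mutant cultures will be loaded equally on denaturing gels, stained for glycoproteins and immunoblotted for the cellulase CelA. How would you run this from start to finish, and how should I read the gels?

Genes transcribed from a single promoter all depend on that promoter. Yours lies at about -80, inside the -300 to +1,500 deletion, so this construct would remove most of Cbes_1864 and also silence, or greatly reduce, the three downstream sugar-transfer genes. Removing the marker will not restore their transcription. Any loss of glycosylation could then be due to any of the four genes, even with perfect PCR and sequencing results.

I would change the construct and proceed as follows.

1. Design an in-frame deletion, for example +31 to +1,650, preserving the promoter, stop codon and next gene's ribosome-binding site. Clone roughly 1 kb flanks into a non-replicating vector carrying the uracil marker.
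2. Transform the uracil-auxotrophic parent, methylating the DNA if CbeI restriction is active. Select without uracil, counterselect on 5-fluoroorotic acid with uracil, and purify colonies.
3. Confirm by PCR and sequencing, then check by RT-qPCR that all three downstream transcripts remain near parental levels.
4. Complement the mutant with Cbes_1864 alone, including an empty-vector control.
5. Grow triplicates of all strains in the same medium to the same phase. Load equal amounts of concentrated supernatant or lysate, then stain for glycoprotein and total protein, with glycosylated and unglycosylated standards, and blot for CelA.

Wild type and parent should look alike. If the mutant loses glycoprotein staining while CelA remains detectable and runs faster, and complementation reverses both changes, Cbes_1864 is required for that glycosylation. Partial loss suggests a role in extending glycans or modifying only some sites. Unchanged staining and mobility mean it is dispensable for glycosylation detectable this way. If secreted CelA is weak, look for fragments or intracellular accumulation, since missing protein also gives a missing stain.

With the original deletion, loss of staining would implicate only the cluster, unless Cbes_1864 alone rescued it.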